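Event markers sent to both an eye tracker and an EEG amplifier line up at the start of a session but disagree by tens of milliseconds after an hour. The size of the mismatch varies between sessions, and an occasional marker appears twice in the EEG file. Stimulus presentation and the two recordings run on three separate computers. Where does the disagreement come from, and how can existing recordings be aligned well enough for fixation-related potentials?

This is almost certainly clock drift. Independent clocks differing by 10 parts per million diverge by 36 ms an hour, and temperature changes the rate. The duplicates probably come from trigger bounce or reading the port mid-transition.

For each session, remove duplicates, keeping the first, and match markers by code and spacing. Regress EEG marker times on tracker times, then convert all eye events with that fit. EYE-EEG for EEGLAB can handle the alignment.

Residuals should be within a sample or two. Steps suggest pauses or lost samples, and curves suggest changing drift, so fit those recordings piecewise. Where markers are unusable, cross-correlate horizontal gaze with EOG in successive windows.

Finally, check that the saccadic spike potential sits at saccade onset both early and late in the session.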